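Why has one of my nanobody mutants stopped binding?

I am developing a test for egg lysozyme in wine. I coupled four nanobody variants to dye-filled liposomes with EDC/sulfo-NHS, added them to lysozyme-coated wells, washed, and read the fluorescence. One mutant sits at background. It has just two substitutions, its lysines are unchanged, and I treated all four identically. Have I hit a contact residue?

Best answer: You can't tell yet. Even with unchanged lysines, substitutions can silence a working binder after EDC coupling, probably by changing how much attaches and which way it faces.

Give all four the same terminal Avi-tag, away from the binding loops. Biotinylate with BirA, remove free biotin, and confirm labeling. Load equal molar amounts onto portions of one streptavidin liposome batch, titrating first so that you stay at or below the signal peak. Then compare again. Until you have that result, or SPR on uncoupled nanobody, say only that this conjugate showed no detectable binding.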